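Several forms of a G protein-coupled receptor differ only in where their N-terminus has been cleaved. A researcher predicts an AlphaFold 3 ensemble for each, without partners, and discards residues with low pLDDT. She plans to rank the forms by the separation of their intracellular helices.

**1. What could separate the helices besides cleavage?**

The predictor can lodge the disordered C-terminal tail where G protein or arrestin normally binds. The helices then accommodate a false partner, and they keep that shape after its coordinates are discarded. She should look for this in the unfiltered models.

**2. What should she do before ranking anything?**

She should remove the tail from the submitted sequences and rerun them, making roughly 100 models per form. Every input needs its mature N-terminus and a shared endpoint just past helix 8, chosen from known structures and the fall in pLDDT. She should confirm that helix 8 stays folded, try a second endpoint, and compare cavity widths with the original models and experimental structures.

**3. What can she conclude from the new ensembles?**

Lost opening points to the tail, whose influence has not been well quantified. Retained opening could come from N-terminal docking or training bias. Remaining contrasts between forms suggest experiments, but the fraction of open models does not measure time spent open.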